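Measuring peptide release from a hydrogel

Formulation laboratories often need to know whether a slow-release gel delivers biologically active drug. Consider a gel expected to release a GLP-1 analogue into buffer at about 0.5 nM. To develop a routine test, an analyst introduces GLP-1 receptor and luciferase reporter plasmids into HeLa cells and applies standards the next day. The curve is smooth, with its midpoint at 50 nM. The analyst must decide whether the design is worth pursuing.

An overnight transfection is useful for choosing promoters and checking specificity, but it can understate sensitivity by upwards of two orders of magnitude. The probable cause is wide variation in plasmid copies per cell, which persists when DNA amounts are adjusted.

The deciding measurement belongs in cells with an integrated receptor. Deliver a constitutive receptor cassette in a selectable Sleeping Beauty transposon with transposase, and select for about ten days, until untransfected controls are dead. Most of the benefit can appear without cloning, even with a transiently supplied reporter.

Supply the reporter, then expose the pool to vehicle and 1 pM to 10 µM peptide in triplicate for about 24 hours, beside matched co-transfected and receptor-free cells. Fit complete Hill curves and compare log EC50 across independent runs. Standards around 0.5 nM in release buffer must give graded signals above the vehicle mean plus three standard deviations. If they are marginal, screen clones before considering amplification.

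The evidence is too narrow to predict the gain for any given receptor, and it may not apply to rapid second-messenger readouts. A test that will remain transient should be characterized in that format.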